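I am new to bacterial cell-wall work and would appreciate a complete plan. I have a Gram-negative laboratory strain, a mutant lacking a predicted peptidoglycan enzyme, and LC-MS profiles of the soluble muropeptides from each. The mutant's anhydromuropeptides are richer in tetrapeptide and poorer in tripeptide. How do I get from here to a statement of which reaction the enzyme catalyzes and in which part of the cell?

Anhydromuropeptides arise when lytic transglycosylases cut up the existing wall. They carry whatever stems the wall contained, and AmpG imports them for recycling. Tripeptide can therefore originate with a periplasmic L,D-transpeptidase acting on the wall or a cytoplasmic L,D-carboxypeptidase acting after import. Losing either can produce your shift, and neither replication nor complementation separates them. The first three steps below matter most.

1. Quantify UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide in both strains, starting with your existing files. Without the carboxypeptidase, Mpl joins untrimmed tetrapeptide to UDP-MurNAc, so this precursor should rise from undetectable to abundant while the pentapeptide form declines. It should stay undetectable in a transpeptidase mutant.

2. Isolate sacculi, digest them with muramidase and profile the products. Transpeptidase loss removes 3-3 cross-links, tripeptide stems and glycine-exchanged stems, and weakens side-wall labeling by fluorescent D-amino acids. Carboxypeptidase loss should preserve labeling and may increase 3-3 links while lowering overall cross-linking. Using molar percentages, calculate total cross-linking as dimers + 2 × trimers + 3 × tetramers.

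3. Knock out ampG in wild type and mutant, and analyze cells and supernatant. For a cytoplasmic enzyme, the anhydro-tetrapeptide difference should vanish, and UDP-tetrapeptide should drop below UDP-pentapeptide without necessarily disappearing. An anhydromuropeptide difference that remains suggests activity ahead of import.

4. Look for a predicted signal peptide, and image a fluorescent fusion after verifying that it is intact and functional.

5. Assay the purified protein with a known carboxypeptidase as a control. A recycling carboxypeptidase should shorten disaccharide-tetrapeptide to tripeptide and spare pentapeptide.

Treat these outcomes as directions, since the evidence comes from one species and supports no cutoffs. Redundant transpeptidases, periplasmic carboxypeptidases or an Mpl that refuses tetrapeptides could change them, so check that your results agree. Until then, report an altered tetrapeptide-to-tripeptide balance in turnover products, with reaction and compartment unresolved.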